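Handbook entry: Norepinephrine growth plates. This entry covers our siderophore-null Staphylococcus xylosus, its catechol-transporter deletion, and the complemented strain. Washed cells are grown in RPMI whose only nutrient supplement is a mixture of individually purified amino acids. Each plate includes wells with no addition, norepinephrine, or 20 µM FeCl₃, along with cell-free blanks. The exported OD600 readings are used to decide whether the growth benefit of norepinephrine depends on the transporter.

1. Read the medium recipe, because it determines what the baseline means. Casamino acids can carry catechol-like compounds that deliver iron to a siderophore-null parent but not its uptake mutant, even with no ligand added. Our amino acids are individually purified, so that source is absent and the untreated wells serve as ordinary controls.
2. Subtract the matching blank from each reading, because medium and oxidized catechol can contribute absorbance.
3. Check that all strains grow poorly without additions and well with FeCl₃. This shows that iron limits growth and that the deletion strain is otherwise able to grow.
4. For each strain, calculate gain as corrected OD with norepinephrine minus corrected OD without it. Using each strain's own baseline isolates the response to the compound.
5. Compare gains across independent cultures. Attribute the benefit to the transporter if the gain shrinks in the deletion and returns with complementation, since restoration argues against an unrelated mutation. Report the result as it stands, with no change of medium.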